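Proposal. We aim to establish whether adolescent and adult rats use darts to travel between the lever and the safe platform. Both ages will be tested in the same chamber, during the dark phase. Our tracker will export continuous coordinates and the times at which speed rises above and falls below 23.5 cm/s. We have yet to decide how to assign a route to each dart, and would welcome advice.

Review. Those exported times will be tempting boundaries, but they bracket only the interval in which a quantity is high. Any action that ramps up and tails off extends beyond such an interval, and its origin and outcome may both lie outside it.

Rats accelerate before the first timestamp and are still moving after the second. Labels confined to that interval would miss trips, and an age difference in acceleration could be read as one group staying at the platform.

Assign routes on the assumption that a dart may be a fragment of something longer. From the continuous coordinates, extract each dart plus a second before and a second after, and list the zones visited in order. Verify on video that this covers the full movement at both ages. Use matched non-dart windows of equal length to gauge incidental zone visits, and present the age comparison for both the bare darts and their extended paths.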